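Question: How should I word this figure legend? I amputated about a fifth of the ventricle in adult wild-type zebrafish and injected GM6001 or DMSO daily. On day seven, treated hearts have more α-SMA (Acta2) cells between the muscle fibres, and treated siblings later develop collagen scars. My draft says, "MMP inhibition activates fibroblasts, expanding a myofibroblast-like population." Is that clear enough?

Best answer: Write "more interstitial Acta2+ cells of undetermined identity". Add that such cells lack a col1a2 fibroblast reporter in this model, so their increase does not demonstrate activation. Even "myofibroblast-like" overreaches, and the scar cannot identify them. After resection, zebrafish fibroblasts switch on postnb and fn1a/b without detectably raising acta2, so measure those genes within fibroblasts.

The co-staining evidence involves only one reporter. To check it, stain fibroblast reporter hearts, exclude vessels, and divide double-positive cells by all Acta2+ cells. Expect almost no overlap.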